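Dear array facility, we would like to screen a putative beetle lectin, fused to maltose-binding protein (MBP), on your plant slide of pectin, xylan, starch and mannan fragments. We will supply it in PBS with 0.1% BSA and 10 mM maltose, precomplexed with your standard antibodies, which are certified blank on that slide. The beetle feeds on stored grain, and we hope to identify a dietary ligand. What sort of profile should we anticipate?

Thank you for the details. Antibodies that bind plant glycans on their own are a common worry, but the certified set takes care of that.

Our concern is the contest between a ligand in your buffer and higher-affinity relatives fixed to the glass. A blocking agent can occupy nearly every site in solution and still allow detectable protein to collect on such a surface. High local ligand density, together with several proteins joined in each complex, probably contributes.

In your sample, the site being blocked is MBP's, and the stronger ligands are our starch fragments. We can't predict the lectin's own profile, but you may well see maltotriose, maltotetraose and longer chains whatever it binds. For a grain feeder, that would look very much like the dietary ligand you hope to find.

Although 10 mM is around 10,000 times maltose's Kd, it can leave the tag on those spots. Please substitute 10 mM maltotriose, which binds MBP about six times more tightly and removes these signals. We will preincubate for 15 minutes and put 1 mM in all three washes. The evidence for the recipe is limited, particularly for the washes, so also send MBP alone at the same molarity. Its starch signals should appear without maltotriose and disappear with it. Because maltotriose could mask real starch recognition too, testing that possibility will need a version of your lectin without MBP.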